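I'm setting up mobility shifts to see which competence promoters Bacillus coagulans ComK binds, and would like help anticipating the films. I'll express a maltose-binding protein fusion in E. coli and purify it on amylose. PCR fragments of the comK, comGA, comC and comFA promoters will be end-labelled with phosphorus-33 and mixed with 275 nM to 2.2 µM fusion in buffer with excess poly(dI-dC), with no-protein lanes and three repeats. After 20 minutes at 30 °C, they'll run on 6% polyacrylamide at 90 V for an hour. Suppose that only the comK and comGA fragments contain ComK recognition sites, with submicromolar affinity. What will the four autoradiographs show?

I start from what a mobility shift needs, which is a folded protein whose specific complexes survive the competitor and the gel. Bacillus subtilis ComK works in this assay as a maltose-binding protein fusion. B. coagulans prefers warmer conditions, but a moderate thermophile's protein should remain folded and able to bind at 30 °C.

Could micromolar fusion, or an E. coli contaminant, shift everything? It would have to bind the trace of labelled probe despite a large excess of unlabelled DNA. Poly(dI-dC) should absorb most such binding, leaving at worst some smearing in the highest lane.

I also wonder about the reverse problem, since ComK recognises AT-rich sites through the minor groove, where I-C pairs resemble A-T pairs. The competitor could therefore weaken apparent binding. However, it lacks the phased A-tracts that ComK favours, and B. subtilis ComK shifts its targets in its presence. With submicromolar affinity and a titration reaching 2.2 µM, I would expect at most a displacement of the binding curve.

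So I expect the comK and comGA films to show retarded bands that strengthen as free probe fades, probably beginning in the lowest one or two concentrations and accounting for much or most of the probe at 2.2 µM. Multiple or broad bands are possible because ComK binds as an oligomer. The comC and comFA films should show essentially only free probe, like the no-protein lanes, and will themselves demonstrate selectivity. I would dry the gels before exposure, because phosphorus-33 emissions are weak.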